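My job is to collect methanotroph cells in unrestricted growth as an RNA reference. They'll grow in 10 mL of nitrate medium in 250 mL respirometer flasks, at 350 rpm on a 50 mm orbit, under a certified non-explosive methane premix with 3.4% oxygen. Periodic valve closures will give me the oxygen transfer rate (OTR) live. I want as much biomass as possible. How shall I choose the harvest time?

Methane with oxygen makes everyone think of explosions, but this premix is outside the explosive range.

I'm more interested in how little reserve stands behind the supply. When a consumer noticeably drains its own source, delivery gets harder just as more is needed, and restriction can creep in while the rate is still climbing.

My source is the headspace, where oxygen will dip at each closure and drift down as respiration builds. That is probably part of why these cultures round off so slowly, though their oxygen affinity may count too. If I harvested just short of the plateau, as I would in air, my reference could come from cells that had been short of oxygen for hours.

So I'll expect a long shoulder and harvest before it starts. I'll run a pilot to the plateau, plot ln(OTR) against time, and note the OTR at which the straight section ends. The real flasks will come off comfortably below that value, with their own log plots still straight. For more biomass I'll pool extra flasks, since a larger fill would only slow earlier.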